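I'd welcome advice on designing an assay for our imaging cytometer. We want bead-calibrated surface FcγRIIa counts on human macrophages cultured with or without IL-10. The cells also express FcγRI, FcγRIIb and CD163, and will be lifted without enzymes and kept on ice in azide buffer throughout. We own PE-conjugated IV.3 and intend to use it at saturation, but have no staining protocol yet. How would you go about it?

Internalisation is the usual fear with macrophages, but ice and azide should keep the antibody at the surface.

I would think harder about using a saturating dose where the target has a near twin. Selectivity is often just a difference in affinity. Once the favoured protein is full, extra antibody can only add signal elsewhere, and a calibration converts all of that signal into apparent target.

IV.3 favours FcγRIIa but can bind FcγRIIb at counting concentrations. Your counts may therefore run high, and if IL-10 changes IIb, you could report a change in IIa that never occurred. For cultured macrophages this is a suspicion, and even on blood cells not every laboratory agrees.

Build a IIb block into every measurement tube, in both culture conditions. Start with Human TruStain FcX, which limits Fc-mediated sticking but won't stop this cross-reaction, and confirm that it leaves your specific signal intact. Add unlabeled 2B6 at 10 µg/mL for about 15 minutes, choosing the aglycosylated N297Q form because its Fc binds Fcγ receptors poorly. Without washing, add IV.3-PE for about 20 minutes, then wash cold. Check on blood cells that B cells go nearly dark and monocytes stay bright, and compare blocked with unblocked macrophages from each condition to see how much IIb would have contributed.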